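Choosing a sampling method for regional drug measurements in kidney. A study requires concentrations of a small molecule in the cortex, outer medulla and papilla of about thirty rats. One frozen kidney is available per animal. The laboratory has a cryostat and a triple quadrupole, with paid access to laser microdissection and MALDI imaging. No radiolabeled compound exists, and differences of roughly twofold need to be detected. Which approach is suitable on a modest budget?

I would dissect the three regions by hand from thick cryosections and measure them by LC-MS/MS. Rat kidney zones are large enough to see, and typical assay precision of 15% is ample for twofold differences.

1. Mount each kidney with minimal OCT, keeping it off the sampled tissue because it suppresses ionization. Cut transversely at about -15 to -18 °C until the papilla appears.
2. Take several 100 to 200 µm sections, plus an adjacent 10 µm section for H&E to confirm boundaries.
3. Keeping them frozen, sample with a chilled scalpel or 1 mm punch, avoiding borders. Pool about 2 to 5 mg per region in cold, preweighed tubes.
4. Homogenize in about 50 µL of water, add four volumes of acetonitrile containing internal standard, and centrifuge.
5. Run the roughly 90 samples against standards in blank kidney homogenate, checking recovery and matrix effects for each region.

Practice on spare kidneys, since the papilla is easy to trim past. Its values also include drug in tubular urine, which matters for renally cleared compounds.

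Laser microdissection is worth paying for only if you need glomeruli or tubule segments, or cannot isolate the papilla cleanly. If you use it, check captures against homogenates from the same kidneys for each region you can cut by hand. Lipophilic or unstable drugs may read low by a different factor in each region, which spiked standards won't reveal. MALDI imaging is better for revealing gradients in a few representative kidneys, but is harder to quantify.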